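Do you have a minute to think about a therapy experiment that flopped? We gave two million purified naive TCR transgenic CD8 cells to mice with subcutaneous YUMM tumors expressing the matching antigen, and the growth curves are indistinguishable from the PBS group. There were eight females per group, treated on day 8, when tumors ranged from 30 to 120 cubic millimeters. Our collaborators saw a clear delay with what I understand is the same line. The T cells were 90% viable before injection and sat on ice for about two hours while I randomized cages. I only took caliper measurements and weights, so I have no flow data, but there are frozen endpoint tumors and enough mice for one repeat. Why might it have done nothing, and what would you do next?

Most likely the naive cells were never primed well enough, as they often do little alone against established tumors. Antigen loss comes next, and your wide starting size range could hide a modest delay. Two hours on ice is rarely a problem.

Before repeating, ask your collaborators whether they preactivated, irradiated or vaccinated. Confirm the donor TCR and test whether the cells recognize your tumor stock in overnight coculture. Check the frozen PBS tumors for antigen transcript, and get their vial if it's missing.

I'd then compare PBS with five million preactivated cells, treating at 30 to 60 cubic millimeters, with 4 to 5 Gy given to both groups the day before. Add a naive arm if numbers allow, and bleed on day 7 to confirm engraftment.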